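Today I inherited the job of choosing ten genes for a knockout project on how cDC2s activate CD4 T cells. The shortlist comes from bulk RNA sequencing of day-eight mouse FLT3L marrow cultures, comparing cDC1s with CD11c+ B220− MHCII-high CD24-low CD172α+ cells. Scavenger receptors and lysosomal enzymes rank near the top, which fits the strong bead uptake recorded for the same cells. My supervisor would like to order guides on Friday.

I should rebuild the ranking from CD115− CX3CR1− cDC2s before we order anything. About half of the sequenced gate could be CD115+ CX3CR1+ DC-lineage precursors, which engulf beads avidly, contribute macrophage-like transcripts and prime poorly. Our favourite genes may belong to them, and high MHCII cannot rule that out.

I will stain fresh cultures cold, sort double-negative cells from the existing gate, and divide them into CD83− immature and CD83+ mature fractions. Sequencing these beside the double-positive cells will let me choose genes expressed in the cells that actually prime.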